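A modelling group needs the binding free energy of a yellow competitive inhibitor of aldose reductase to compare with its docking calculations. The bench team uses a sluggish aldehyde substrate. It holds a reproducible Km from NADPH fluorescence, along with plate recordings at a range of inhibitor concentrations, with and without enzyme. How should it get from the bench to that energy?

Each recording falls for two reasons, namely enzymatic NADPH consumption and background fading. Write its downward slope as S = qv + d, where v is the enzyme rate, q is fluorescence per unit NADPH and d is drift. Subtracting a blank with drift b and calibrating gives

apparent rate = v + (d − b)/q.

In the Km experiment, v can dominate. A quenching inhibitor lowers both v and q, so the error may take over. Whenever b exceeds qv + d, the result is negative, however accurately q is recalibrated. Whether this happens here must be checked by comparing inhibited slopes with their blanks.

Product instead obeys P = vt, with essentially no background. Therefore, stop reactions with cold acetonitrile while accumulation is linear, add internal standard, and quantify the single product by chromatography and mass spectrometry against authentic standards. Verify that blanks are product-free. Fit P/P₀ = 1/[1 + ([I]/IC50)^h], where P₀ is the solvent control and h the slope factor.

For competitive inhibition with negligible inhibitor depletion, Ki = IC50/(1 + [substrate]/Km), and ΔG° = RT ln(Ki/1 M). State which readout supplied Km, since readouts can disagree.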